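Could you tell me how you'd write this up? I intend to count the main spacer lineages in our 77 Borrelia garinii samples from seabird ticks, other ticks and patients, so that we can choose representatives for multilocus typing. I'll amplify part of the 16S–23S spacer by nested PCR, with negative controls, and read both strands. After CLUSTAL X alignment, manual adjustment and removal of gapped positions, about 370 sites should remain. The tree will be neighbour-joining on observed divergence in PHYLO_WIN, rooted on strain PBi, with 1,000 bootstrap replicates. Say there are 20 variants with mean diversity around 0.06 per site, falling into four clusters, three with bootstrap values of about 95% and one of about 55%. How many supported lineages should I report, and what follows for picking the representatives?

A diversity of 0.06 across 370 sites means about 22 differences between a typical pair, which is a reasonable amount of signal for finding the main groups. Would another tree method find different ones? That would be most likely if repeated substitutions or very long branches were obscuring the history. At 6% divergence, a standard correction adds only about one change per pair, so observed distances are adequate. I'd expect likelihood or parsimony to recover the three clusters at 95%. The one at 55% might rearrange, but its bootstrap already tells you that, and multilocus typing will test the groups further.

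I'd write: "The 77 samples contained 20 spacer variants, forming three well-supported lineages (bootstrap about 95%) and a fourth, weakly supported cluster (about 55%)."

So report three supported lineages. Choose two or three representatives from each, covering its sequence range and the seabird tick, other tick and patient sources where present. Include several divergent members of the fourth cluster too, because one sample cannot stand for a group that may not hold together.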